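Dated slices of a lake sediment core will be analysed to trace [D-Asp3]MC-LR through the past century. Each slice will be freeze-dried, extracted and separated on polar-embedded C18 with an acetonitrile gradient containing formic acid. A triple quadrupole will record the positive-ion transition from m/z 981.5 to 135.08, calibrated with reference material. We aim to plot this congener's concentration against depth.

That signal also includes any isomers lacking an Adda backbone methyl, since they overlap on this phase. Whether sediments hold them is unknown. Extracts from across the core will therefore be compared with the reference for 553.3, 361.2 and 585.3 under the analyte peak, with a shared excess marking the isomers. We will evaluate 539.3 as a replacement quantifier, checking that [Dha7]MC-LR, another source of it, elutes separately. If the three markers appear, the depth profile will be labelled as summed isomers until a selective transition is validated.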